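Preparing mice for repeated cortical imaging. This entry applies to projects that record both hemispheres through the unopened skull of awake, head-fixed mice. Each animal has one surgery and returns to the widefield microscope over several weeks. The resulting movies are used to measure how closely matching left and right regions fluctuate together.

1. Skip chemical clearing. EDTA adds no measurable visibility, and urea/detergent clarity seldom lasts.
2. Let the head-plate glue dry for ten minutes to prevent mixing.
3. Apply NOA61 optical adhesive centrally, add a coverslip, and fill from the sides. It stays workable, whereas self-setting cyanoacrylate and methacrylate tend to leave permanent blind spots.
4. Above all, remove every bubble under magnification, because each spoils a left-right pair.
5. Shield the eyes and UV-cure only until solid, limiting heat.
6. Check clarity weekly, because success varies between labs.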